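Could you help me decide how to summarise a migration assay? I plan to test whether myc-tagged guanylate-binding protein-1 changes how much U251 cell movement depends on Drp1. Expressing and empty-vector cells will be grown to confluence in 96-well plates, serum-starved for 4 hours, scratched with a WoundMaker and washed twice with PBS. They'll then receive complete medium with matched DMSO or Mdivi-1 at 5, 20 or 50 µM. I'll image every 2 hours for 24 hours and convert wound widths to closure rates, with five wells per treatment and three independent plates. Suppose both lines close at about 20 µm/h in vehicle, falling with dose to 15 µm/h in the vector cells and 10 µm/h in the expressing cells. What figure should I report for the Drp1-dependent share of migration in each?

This experiment cannot give you a Drp1-dependent share. Report that 50 µM Mdivi-1 reduced wound closure by 25% in vector cells and 50% in expressing cells, with the full dose responses and uncertainty across the three plates.

Calling those figures Drp1-dependent assumes that the drug blocks Drp1 completely and does nothing else. Mdivi-1 is a poor inhibitor of mammalian Drp1, and at tens of micromolar it inhibits respiratory complex I and can slow proliferation, which contributes to closure over 24 hours in complete medium. Outright cell damage at 50 µM is possible, so check your images for rounding and detachment and add a viability stain. Even fully viable cells could slow for these other reasons, however. The vector control doesn't cancel this, because guanylate-binding protein-1 could change sensitivity to metabolic stress and produce the same difference.

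To test dependence, use Drp1 knockdown with rescue, or dominant-negative Drp1 K38A, in both lines. Confirm mitochondrial elongation, control for proliferation, and test whether the loss of speed is greater in the expressing cells.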